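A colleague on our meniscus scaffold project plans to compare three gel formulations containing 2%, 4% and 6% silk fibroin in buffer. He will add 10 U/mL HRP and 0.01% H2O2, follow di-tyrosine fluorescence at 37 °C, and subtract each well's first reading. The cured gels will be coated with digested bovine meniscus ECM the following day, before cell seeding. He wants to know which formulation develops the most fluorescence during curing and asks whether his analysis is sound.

The analysis is sound. The reason to pause over a meniscus project is that digested meniscus ECM, when exposed to HRP and peroxide together, loses fluorescence for roughly the first ten minutes. A starting baseline cannot follow that loss, and wells containing that ECM alone are therefore zeroed at the bottom of the fall.

In this plan, however, the ECM arrives a day after the measurement. While the reader is running, the wells hold only silk, buffer and reagents. They have no ECM background to lose, so the first reading is the appropriate reference. Moving the zero to ten minutes would remove real silk crosslinking from every curve. It could also distort the comparison, since the three concentrations need not gain the same amount in that interval.

He should proceed as follows.

1. Dispense equal volumes of the three silk formulations into replicate wells, and bring the plate and reader to 37 °C.
2. Add HRP to 10 U/mL, then start the reaction with H2O2 at a final 0.01%. Mix each well in the same way.
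3. Take the first reading promptly, keeping the delay after addition consistent, because any signal formed before that reading will be subtracted away.
4. Read at 360 nm excitation and 460 nm emission every 5 minutes for 180 minutes. Keep one gain setting throughout, low enough that the brightest wells stay in range.
5. Calculate ΔF(t) = F(t) − F(first) for each well, and then take the mean and scatter for each concentration.
6. Plot the three curves together and compare their final gains, noting whether each has leveled off.

The next day's coating cannot affect readings that have already been collected, so this plate needs no ECM-only wells or component sums. He should run it as written and rank the formulations by their gain over the first reading.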